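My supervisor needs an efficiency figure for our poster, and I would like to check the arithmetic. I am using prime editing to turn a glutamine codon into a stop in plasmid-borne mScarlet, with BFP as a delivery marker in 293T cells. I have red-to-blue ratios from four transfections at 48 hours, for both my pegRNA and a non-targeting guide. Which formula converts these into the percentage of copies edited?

Most people use 1 − P/N, where P is the pegRNA ratio and N is the non-targeting ratio, but that counts every bit of lost protein as an edit. Nickase targeting alone can dim a reporter, even with normal transcript levels, and BFP normalization need not remove this. Hypothetically, if a tenth of copies were edited and targeting cost a tenth of the remaining signal, you would report nearly double the truth.

Repeat the experiment with an extra matched group, replacing the editor with Cas9 H840A that has no reverse transcriptase while keeping your pegRNA. Call its ratio K. At 48 hours, split each sample between cytometry and DNA extraction.

Deep-sequence the mScarlet target and divide reads with only the intended change by all aligned reads. Put that number on the poster, with indels listed apart.

You can also show 1 − K/N as background and 1 − P/K as a rough, unvalidated estimate of loss from editing. Compare the latter with sequencing across your replicates, and trust sequencing if they differ. If the poster cannot wait, report reduced fluorescence and say that editing was not measured and is likely lower.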